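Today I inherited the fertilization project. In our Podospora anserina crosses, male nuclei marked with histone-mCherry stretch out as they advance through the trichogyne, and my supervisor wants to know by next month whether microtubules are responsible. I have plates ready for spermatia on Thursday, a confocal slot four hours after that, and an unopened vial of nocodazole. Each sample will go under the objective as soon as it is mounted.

The usual choice is yeast's 50 µM, but that would probably leave tracks standing and could make me wrongly dismiss microtubules. Podospora bundles tolerate even 175 µM, and instant disassembly takes roughly 350 µM. I will therefore make the vial up to 33 mM, holding DMSO to about 1.1% in treated and control mounts. Before Thursday, I will test tubulin-GFP trichogynes at approximately doubling concentrations from 30 to 350 µM and adopt the lowest that removes bundles immediately. With sparse evidence and conflicting results elsewhere, I need to see that myself.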